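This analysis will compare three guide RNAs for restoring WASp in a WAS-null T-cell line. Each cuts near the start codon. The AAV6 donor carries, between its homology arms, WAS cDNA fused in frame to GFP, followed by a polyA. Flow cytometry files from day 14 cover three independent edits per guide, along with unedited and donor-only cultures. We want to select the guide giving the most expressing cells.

Reporter counts can mislead when GFP has its own downstream promoter, because cells can glow while the upstream cDNA stays silent. In this donor, GFP is part of the WASp polypeptide and there is no internal promoter, so fluorescence reports production of the fusion itself. We will therefore score GFP as usual. We will gate live single cells, set the threshold on unedited cultures, subtract donor-only background, and report each guide's mean and range. The guide with the highest mean will go forward.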